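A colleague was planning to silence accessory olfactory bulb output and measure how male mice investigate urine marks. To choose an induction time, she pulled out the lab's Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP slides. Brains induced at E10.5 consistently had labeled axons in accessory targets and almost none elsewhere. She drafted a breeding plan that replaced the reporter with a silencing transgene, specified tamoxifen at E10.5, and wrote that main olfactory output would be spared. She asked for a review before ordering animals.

Choosing the induction time with the cleanest tracing is customary, but it assumes that the reporter shows everything the drivers capture. This reporter barely reveals main bulb mitral axons, however many brains are examined. A silencing transgene need not share that blind spot, so it could inhibit both pathways and produce a behavioral change that she would wrongly credit to the accessory system.

Two checks should precede the order. She should induce her present cross at E12.5, the peak of mitral tagging. If mitral axons fail to appear even then, her E10.5 slides cannot exclude them. She should also repeat the E10.5 induction with ROSA26-TRE-mGFP, using identical drivers and dose, and follow any fibers in main bulb targets back to labeled mitral cells. Nuclear labeling with Tau-mGFP-nLacZ would independently show which cells recombine.

She should expect a mixed population. Accessory neurons are tagged earliest, but the two groups overlap in time. The promise that main output will be spared should come out of the plan unless she can demonstrate it for the silencing transgene itself.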